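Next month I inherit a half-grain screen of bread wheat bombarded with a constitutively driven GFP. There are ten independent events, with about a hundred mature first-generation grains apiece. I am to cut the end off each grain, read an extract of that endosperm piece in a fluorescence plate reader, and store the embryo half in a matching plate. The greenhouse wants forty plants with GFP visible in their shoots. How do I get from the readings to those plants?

Most people would find the event with bright wells and the tidiest 3:1 split, then pot forty of the matching embryo halves. That should give me carriers, because both halves normally have the same inserts. It would leave shoot expression untested.

Bombarded emmer with mostly multicopy Act1-GFP, judged by eye, can have fluorescent endosperm and dark seedlings, and now and then an event has no fluorescent seedlings at all. Mendelian endosperm counts are no protection, and the cause is unsettled. I do not know how much disagreement to expect with bread wheat and a plate reader, or in which direction. Potting a fixed percentage extra is therefore no answer, and it would be useless if the entire event were dark.

Fortunately, the matching plates make it easy to pair each reading with a seedling.

First, I will read all ten events, using wild-type endosperm to set the background, and shortlist several.

Second, for each shortlisted event I will germinate about 30 embryo halves from positive wells and a handful from negative wells, together with wild-type halves cut the same way.

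Third, after roughly a week I will inspect the shoots for GFP against wild type and enter each result beside its well. Halves that fail to sprout tell me nothing about expression, so I will replace them.

Fourth, I will count the dark seedlings from positive wells within each event. None in 30 means a failure rate under about 10%, at 95% confidence. Should anyone need to know whether a dark plant's transgene is absent, silent or just weak, I will run PCR and RT-PCR.

Finally, I will fill the order. Events whose positive wells give mainly dark shoots are out. From events with a few dark shoots, I will send only seedlings I have seen fluoresce. For events with none, I will choose by plate reading and spot-check the shoots.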